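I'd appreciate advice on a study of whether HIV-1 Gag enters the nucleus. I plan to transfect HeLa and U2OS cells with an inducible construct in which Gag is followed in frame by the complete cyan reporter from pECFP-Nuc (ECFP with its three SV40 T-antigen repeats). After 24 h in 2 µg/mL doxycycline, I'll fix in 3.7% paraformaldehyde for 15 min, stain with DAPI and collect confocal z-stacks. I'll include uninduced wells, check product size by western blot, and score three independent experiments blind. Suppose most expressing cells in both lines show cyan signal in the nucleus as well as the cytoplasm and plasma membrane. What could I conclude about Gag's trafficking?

The interpretation depends on whether the reporter only marks Gag or also directs it. ECFP alone has no strong targeting activity, and a Gag-ECFP fusion of roughly 82 kDa would enter nuclei only slowly by diffusion. However, the three SV40 T-antigen repeats in pECFP-Nuc are nuclear localization signals, included specifically to send the reporter into the nucleus. Fusing the complete reporter in frame gives every Gag molecule a strong binding site for importin α/β.

This effect is easily large enough to produce the whole observation. A single SV40 signal can import proteins much larger than this fusion, and three copies acting over 24 hours should capture a substantial share of soluble Gag. Myristoylation, RNA binding and assembly would retain some in the cytoplasm and at the plasma membrane, so the mixed distribution is expected even if native Gag never enters the nucleus.

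Cleavage releasing the small reporter could also give nuclear fluorescence. The western blot would detect substantial cleavage if probed with anti-GFP, but a clean full-length band would leave the targeting problem untouched. Uninduced wells establish only that the signal depends on expression, z-stacks confirm only its location, and agreement between HeLa and U2OS is expected because both have the same import machinery.

The result would therefore show that Gag carrying three added import signals can reach the nucleus, and would support no conclusion about whether Gag does so on its own. The construct should be rebuilt with a monomeric fluorescent protein lacking the SV40 repeats, keeping the present version as a positive control for import. A similarly sized fusion without targeting signals would establish nuclear background, and anti-p24 staining of untagged Gag at modest expression would check for tag effects. Nuclear signal above background from intact Gag under those conditions would be evidence of intrinsic nuclear entry.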